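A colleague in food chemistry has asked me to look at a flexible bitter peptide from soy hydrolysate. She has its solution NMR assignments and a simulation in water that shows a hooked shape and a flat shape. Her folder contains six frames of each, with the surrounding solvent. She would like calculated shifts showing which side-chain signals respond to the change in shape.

Keeping her waters looks realistic, but six frozen hydration patterns would scatter the side-chain shifts enough to conceal most responses. I will strip them and run DFT in a water continuum, accepting poorer absolute amide proton values because constant bias cancels between shapes.

A nucleus counts if its two means differ by more than 3.29 times the pooled standard deviation within shapes. Findings elsewhere are inconsistent, so I will also calculate a few hydrated fragments and check whether they really scatter more.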